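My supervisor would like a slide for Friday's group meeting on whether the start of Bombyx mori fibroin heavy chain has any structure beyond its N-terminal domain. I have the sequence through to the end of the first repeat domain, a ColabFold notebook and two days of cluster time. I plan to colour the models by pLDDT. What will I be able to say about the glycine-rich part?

First I need to build the alignment with Jackhmmer, because that choice decides what appears on the slide. The notebook's MMseqs2 search would leave the glycine-rich part almost bare, and I would be showing coil that tells us nothing about disorder. Similar sequences do exist, and Jackhmmer retrieves hundreds of times more of them. Either the program or its different databases could account for that.

I will submit the unmasked fragment against UniRef90, small BFD and MGnify, combine the hits, and set minimums of 50% for query coverage and 20% for identity. Then I will plot non-gap counts by position. Should the N-terminal domain lose its homologues, I will try relaxing the coverage cutoff. Five Amber-relaxed models with eight ensemble passes will do, plus an independent run to compare topology.

I expect a recurring β-solenoid with pLDDT near 50. Recurrence and depth cannot tell me it is correct, so I will leave out side-chain close-ups. My slide will show the search, depth and confidence for both domains, and call the solenoid an alignment-dependent hypothesis needing experimental tests.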